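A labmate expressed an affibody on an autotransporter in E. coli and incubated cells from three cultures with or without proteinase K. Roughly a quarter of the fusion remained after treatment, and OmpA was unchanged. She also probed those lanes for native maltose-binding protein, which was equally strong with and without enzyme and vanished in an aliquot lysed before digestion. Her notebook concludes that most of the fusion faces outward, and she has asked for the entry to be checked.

Loss of a band indicates surface exposure as long as the protease stays outside the cell. That condition can fail when an overexpressed fusion weakens the outer membrane. Internal protein is then digested, and OmpA may survive well enough to conceal the damage. The sign of this is a fall in a soluble periplasmic protein in the very cells that make the fusion.

Here, maltose-binding protein settles the matter. It is soluble and periplasmic, it was measured in the same lanes, and it was fully retained. Its disappearance from the lysed aliquot shows that the enzyme would have destroyed it on contact. Leakage therefore does not explain the missing fusion.

Her ordinary reading is right. The accessible share is one minus the treated-to-untreated ratio, or 1 − 0.25, which is about three quarters. No correction or gentler digestion is called for. Because densitometry is only semi-quantitative, "most of the fusion" is suitable wording. The entry can be approved, and she can move on to routine confirmation by staining intact cells.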